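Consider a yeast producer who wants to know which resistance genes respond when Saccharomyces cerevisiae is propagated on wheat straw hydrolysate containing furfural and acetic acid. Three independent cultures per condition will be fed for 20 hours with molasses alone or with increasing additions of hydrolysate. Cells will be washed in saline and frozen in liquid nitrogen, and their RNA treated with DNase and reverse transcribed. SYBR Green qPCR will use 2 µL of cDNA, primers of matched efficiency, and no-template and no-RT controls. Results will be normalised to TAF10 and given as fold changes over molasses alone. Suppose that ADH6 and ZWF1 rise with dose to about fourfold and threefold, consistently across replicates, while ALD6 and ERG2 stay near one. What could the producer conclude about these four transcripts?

Each fold change is the change in a target divided by the change in TAF10. Differences in RNA input and overall reverse transcription yield largely cancel in that ratio, but a response of TAF10 itself to hydrolysate would not. This deserves consideration because furfural and acetic acid alter growth and stress physiology, and neither matched primers nor negative controls test reference stability.

To create the ADH6 result entirely, TAF10 would have to fall about fourfold with dose. That fall would raise every normalised target by the same factor, yet ALD6 and ERG2 stay near one. They would both have to decline in step with TAF10 at every dose, despite serving different functions in acetaldehyde oxidation and sterol synthesis. Likewise, a rise in TAF10 could hide their induction only if all three rose equally. Three functionally distinct transcripts holding the same proportions are much more simply explained by approximate stability. A small drift remains possible, but a 20 to 30% shift would leave both increases intact.

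Hydrolysate cultures could also carry more enzyme inhibitors into the assay, or differ in total mRNA per cell. Washing and RNA extraction limit carryover, and effects shared across transcripts cancel. A global shift would matter for copies per cell, which this assay does not claim to measure.

The producer can reasonably conclude that ADH6 and ZWF1 transcripts increase with hydrolysate dose, to about fourfold and threefold over molasses alone, while ALD6 and ERG2 show no appreciable response at 20 hours. The pattern fits NADPH-dependent furfural reduction by Adh6, supported by NADPH from Zwf1. It describes the response to the whole hydrolysate at that sampling time, while showing that either gene confers resistance would require a functional test.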